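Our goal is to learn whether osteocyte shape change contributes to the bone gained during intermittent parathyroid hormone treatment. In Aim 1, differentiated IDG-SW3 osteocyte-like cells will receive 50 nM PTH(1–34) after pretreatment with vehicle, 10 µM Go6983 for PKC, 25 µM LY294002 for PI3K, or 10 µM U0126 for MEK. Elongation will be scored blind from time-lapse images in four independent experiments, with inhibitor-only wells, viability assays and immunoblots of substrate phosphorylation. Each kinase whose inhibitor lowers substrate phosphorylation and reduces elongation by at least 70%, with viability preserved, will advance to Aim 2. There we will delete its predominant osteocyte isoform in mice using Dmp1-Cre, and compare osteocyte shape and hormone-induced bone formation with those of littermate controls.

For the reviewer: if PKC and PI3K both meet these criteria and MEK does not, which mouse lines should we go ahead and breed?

The proposed criteria would show that each drug reaches its target and prevents elongation, but the breeding decision requires that the first effect causes the second. A fall in substrate phosphorylation cannot establish that. Blind scoring, viability assays and inhibitor-only wells deal adequately with observer bias, cell death and shape changes caused by the drugs alone. However, a compound acting through another protein could pass every one of these tests.

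That risk is substantial for LY294002. At 25 µM it can also inhibit mTOR, CK2 and BET bromodomain proteins, so Akt phosphorylation could fall as expected while elongation fails for a separate reason. Go6983 inhibits several purified PKCs at nanomolar concentrations, and 10 µM leaves room for effects on other kinases. The negative MEK result argues against elongation being sensitive to just any drug, but says nothing about the selectivity of these two.

Even if both drugs act as intended, choosing the predominant isoform assumes that the most abundant enzyme does the work. Nothing in Aim 1 tests this. A scarce PKC positioned near the receptor or actin cortex could control shape, and p110α and p110β could cover for each other. A mouse with a normal hormone response would then leave the applicants unable to distinguish the wrong pathway from the wrong isoform, after perhaps a year of breeding. Reduced bone gain would also need cautious interpretation, since Dmp1-Cre acts in some mature osteoblasts and both kinase families do much besides controlling shape.

Either family may well be involved, but I am confident that these results would not identify a gene to delete. The existing culture assay can supply that evidence at a fraction of the cost of two colonies.

I recommend breeding neither line yet. The applicants should first deplete the expressed PKC and PI3K isoforms in IDG-SW3 cells, singly and then in pairs if needed. Depletion should be induced after differentiation, so that failed maturation cannot pass for failed elongation, and any effect should be rescued with a resistant copy of the gene. They should then breed only the lines whose corresponding depletion blocks elongation.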